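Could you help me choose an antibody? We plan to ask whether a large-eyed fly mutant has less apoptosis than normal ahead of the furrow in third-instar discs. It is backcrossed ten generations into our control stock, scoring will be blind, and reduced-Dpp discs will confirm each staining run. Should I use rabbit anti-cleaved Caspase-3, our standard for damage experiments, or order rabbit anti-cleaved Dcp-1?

Genetic background would ordinarily be the first objection, but ten backcrosses deal reasonably with that. I'd look at the direction of your comparison. You hope to see a fall below the resting level, using a tool whose record is all in rises above it. If a tool barely registers the resting level, then normal and reduced look alike, however handsomely it responds to stimulation. Your control stock and mutant could both read near zero, the Dpp discs would certify the run, and you would dismiss a real difference in survival.

Order the Dcp-1. Anti-cleaved Caspase-3 can give almost nothing in normal eye discs while working well on induced death, and Dcp-1 staining can uncover a strip of apoptotic progenitors exactly where you intend to look. Some labs, though, find normal discs nearly empty with Dcp-1 as well. The disagreement is unexplained, so run a pilot on your control stock first.

Use Cell Signaling's Asp216 antibody at 1:200 to begin with, and stain separate siblings for Caspase-3, since the shared host prevents simple double labeling. Find the furrow with phalloidin, project your stacks, and score positive pixels over all pixels in the eye field anterior to it. If you get a measurable baseline, check that it nearly vanishes when reaper, hid and grim are knocked down together, then compare genotypes at identical settings and threshold. If the controls stay blank, death may still be occurring, but these stains can't tell you whether your mutant has less.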